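A hasty reader would call a rat lymph vessel damaged if flow failed to slow its contractions. Healthy long segments, however, usually ignore pressure gradients that inhibit short ones, probably because their greater resistance leaves too little shear on the wall.

Likewise, a weakened bacterial CRISPR defence can seem dead in a phage plaque test while still rejecting plasmids. Repeated rounds of infection probably overwhelm partial protection. The mechanisms differ, but each test suits a strong responder and records a weaker one as zero.

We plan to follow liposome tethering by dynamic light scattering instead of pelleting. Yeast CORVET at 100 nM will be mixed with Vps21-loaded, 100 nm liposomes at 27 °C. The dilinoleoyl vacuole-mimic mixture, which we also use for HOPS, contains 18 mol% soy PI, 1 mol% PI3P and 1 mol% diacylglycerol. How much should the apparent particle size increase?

Here too the conditions come from an easier case, and a capable system may never reach the point at which it responds. HOPS is like the short vessel, CORVET like the long one, and PI3P like the stimulus. Expect little growth in size, which could be mistaken for inactive protein. Changing the assay helps with CRISPR, and scattering might catch small clusters that pelleting misses, but a new detector cannot make tethering efficient.

For that, yeast CORVET needs about 10 mol% PI3P. Raise it from 1 to 10 while lowering PC from 46.6 to 37.6 mol%. Retain the rest of the dilinoleoyl mixture, since PC and PE alone fail even at high PI3P. Measure both compositions alongside Rab-free controls, and look for a Vps21-dependent size increase in the richer one.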